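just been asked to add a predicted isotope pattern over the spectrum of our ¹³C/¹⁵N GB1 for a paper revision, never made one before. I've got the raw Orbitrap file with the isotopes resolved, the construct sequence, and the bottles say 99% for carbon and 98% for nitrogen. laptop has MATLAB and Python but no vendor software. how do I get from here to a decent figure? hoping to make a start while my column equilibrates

You can do this in Python with free tools. Start the file conversion now.

1. Convert the raw file to mzML with ThermoRawFileParser or ProteoWizard's msconvert, with peak picking off. Read it with pyteomics and average the MS1 scans across the protein peak on a common m/z grid.
2. Get the elemental formula from your sequence with pyteomics, including any tag remnants. Check whether the initiator methionine is retained, as it commonly causes a mismatch.
3. Calculate the distribution with IsoSpecPy, supplying custom abundances of 99% ¹³C and 98% ¹⁵N and leaving other elements natural. Cover 99.9% of the probability. Avoid simply editing the abundances in MATLAB's isotopicdist, which can visibly misplace peaks at this enrichment. To check any simulator, run it at 100% labeling: its monoisotopic peak should be well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen.
4. Choose a strong, clean charge state, reading z from the 1/z isotope spacing. Convert each mass with m/z = (M + 1.007276z)/z.
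5. Merge the fine structure within each isotope peak by summing abundances and taking their weighted mean m/z. Scale both patterns to a maximum of 100.
6. Plot the measured spectrum as a black line with the predictions as colored circles, and export a PDF from matplotlib. Give the charge and assumed enrichments in the caption.

Expect a tail toward lower mass, which comes from residual ¹²C and ¹⁴N. If the measured envelope sits slightly lighter, try lowering carbon enrichment in 0.2% steps, since actual incorporation can fall below the bottle value, and report any adjusted value as an estimate.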